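An instrument that sorts by one property will confuse things that share it. A drug separating from solution can show a Raman band exactly where the melted drug does, and so be declared noncrystalline, although an unfamiliar crystal form has that band too. Diffraction can expose the order that the band conceals.

Likewise, secreted and full-length amyloid precursor protein travel almost together on a blot of brain extract. An antibody that recognises both inflates the apparent secreted amount, unless the full-length form has been excluded. In each case, position stands in for identity.

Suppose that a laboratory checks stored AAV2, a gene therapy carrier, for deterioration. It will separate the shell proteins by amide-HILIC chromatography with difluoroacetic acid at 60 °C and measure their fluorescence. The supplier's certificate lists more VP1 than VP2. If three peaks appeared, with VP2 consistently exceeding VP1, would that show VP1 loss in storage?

Here the position is elution time, and both proteins fluoresce, so the detector cannot tell whose signal it is receiving. They emerge side by side, and in this system heat increases their overlap, crediting VP1 signal to VP2. Sound material could be discarded as degraded.

At 60 °C, the apparent VP1:VP2 ratio can halve and the ranking reverse, despite three visible peaks and tight replicates. Unlike the shared Raman band, however, this overlap is adjustable. Before claiming any loss, the laboratory should rerun near 25 °C, where the pair separates almost completely, and cross-check by intact mass spectrometry.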